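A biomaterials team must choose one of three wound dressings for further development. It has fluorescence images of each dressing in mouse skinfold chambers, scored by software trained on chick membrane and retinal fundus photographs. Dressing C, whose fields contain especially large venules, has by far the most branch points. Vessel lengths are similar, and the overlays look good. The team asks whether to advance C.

Question 1: Do these scores justify choosing C?

Answer: Not yet. Such software can trace thick vessels as meshes and count forks repeatedly, sometimes inflating counts about tenfold. False links are short, so length barely changes.

Question 2: What should be examined first?

Answer: Mark junctions along each dressing's widest vessels with overlays hidden. Then enlarge the overlays, expecting one centerline per vessel and one marker per fork.

Question 3: What settles the ranking?

Answer: Evidence on the error's size is thin, so calculate automated/manual for each dressing. If false junctions are common or uneven, rank by hand counts.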